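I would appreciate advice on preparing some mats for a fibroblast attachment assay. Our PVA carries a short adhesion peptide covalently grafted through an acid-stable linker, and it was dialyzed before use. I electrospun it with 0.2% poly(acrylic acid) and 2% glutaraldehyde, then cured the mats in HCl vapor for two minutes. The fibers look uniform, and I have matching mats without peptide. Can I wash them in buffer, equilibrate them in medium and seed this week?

Yes, wash them as you propose. The first liquid matters when free peptide is simply blended into this formulation, because it leaches unless the cured mats first spend about 12 hours in 1 M NaOH. Yours is already bonded to the polymer, so it will stay with the crosslinked fibers and you have no reason to add that soak. Rinse with buffer, then change the medium until its pH stays normal. Sterilize and seed as usual, and compare attachment with your peptide-free mats after 10 minutes of shaking at 50 rpm.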